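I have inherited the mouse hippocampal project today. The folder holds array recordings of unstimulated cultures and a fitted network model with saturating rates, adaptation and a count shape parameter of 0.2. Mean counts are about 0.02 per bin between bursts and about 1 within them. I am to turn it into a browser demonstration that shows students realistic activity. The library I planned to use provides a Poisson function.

My first thought is that Poisson draws would supply fewer sparks and hence fewer bursts. But I should check where the noise sits. The fitted negative binomial multiplies Poisson variance by 1 + λ/r, for mean λ and shape r. That gives only 1.1 at rest, but 6 during a burst.

So I would mostly be changing what happens after ignition. Near the rate ceiling, an unusually big count adds little, whereas several empty bins can make the excitation fail. At λ = 1, I would cut the chance of an empty bin from about 70% to 37%. I should expect bursts to keep arriving and to drag on, even with adaptation.

Could I refit under Poisson? That changes the couplings, and it is the route likely to make bursts scarce.

I will keep the parameters, draw g from Gamma(shape 0.2, scale 5) separately for every electrode and bin, and pass gλ to the library. I cannot assume the mechanism transfers to hippocampus, so I will run both versions freely and compare durations, sizes, intervals and activation order with the recordings.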